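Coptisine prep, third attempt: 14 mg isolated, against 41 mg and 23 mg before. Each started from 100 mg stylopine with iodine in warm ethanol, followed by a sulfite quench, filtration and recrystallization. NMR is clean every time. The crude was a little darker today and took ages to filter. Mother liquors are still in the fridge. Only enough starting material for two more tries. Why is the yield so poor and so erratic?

Most likely you are losing coptisine as its poorly soluble triiodide, which a variable quench only partly reduces. That fits the dark, slow crude, and recrystallization would still give clean NMRs. Theoretical yield is about 138 mg as the iodide.

1. Test any saved dark residue with fresh aqueous bisulfite. Lightening to yellow or orange supports an incomplete quench. Next time, break up the solid, stir until the color stops changing, and centrifuge instead of filtering. Keep it mildly acidic, since coptisine can form adducts in base.
2. Recrystallization may be taking the rest, as the iodide dissolves poorly and can stay on a hot filter or in a large solvent volume. Run TLC or HPLC on all three mother liquors and a hot methanol extract of the filters. If coptisine dominates, concentrate for a second crop.
3. If you find stylopine or a partly oxidized intermediate instead, the reaction stalled. It needs two equivalents of iodine, about 157 mg, so use around 200 mg with 100 mg of sodium acetate to absorb the HI, and reflux until complete. Recovered material can be reoxidized.

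Check the liquors before using more stylopine, then trial the fix on 10 mg, weighing the crude to locate any loss. If it is already clean, wash with water and cold ethanol and skip recrystallization.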